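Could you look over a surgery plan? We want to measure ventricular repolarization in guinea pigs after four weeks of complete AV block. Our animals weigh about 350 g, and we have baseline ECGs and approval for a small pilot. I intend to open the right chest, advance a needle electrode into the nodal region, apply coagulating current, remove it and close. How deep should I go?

I would stay on the surface. In rats, a powered needle tends to adhere to the muscle and rip it on the way out, often fatally, while surface heating can produce durable block. Guinea pigs plausibly face the same hazard.

Make a smooth, round-ended electrode from 0.8 mm wire. Resist scaling it up automatically: in rats, a 2 mm end usually contacts the aorta and causes a lethal bleed.

Check the landmarks and clearance in cadavers first. Move the right auricle aside with a cotton swab and locate the fat pad by the aortic root. Your target is the muscle between pad and aorta. At surgery, touch it lightly, keeping off the vessel, and start with the rat setting of 20 W for 5 seconds in coagulation mode. Look for P waves independent of a slow, regular escape rhythm, and allow one repeat after a minute.

Even rat experience is mixed across labs, so let your pilot test both size and power. Score four-week block against every animal operated on, including deaths.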